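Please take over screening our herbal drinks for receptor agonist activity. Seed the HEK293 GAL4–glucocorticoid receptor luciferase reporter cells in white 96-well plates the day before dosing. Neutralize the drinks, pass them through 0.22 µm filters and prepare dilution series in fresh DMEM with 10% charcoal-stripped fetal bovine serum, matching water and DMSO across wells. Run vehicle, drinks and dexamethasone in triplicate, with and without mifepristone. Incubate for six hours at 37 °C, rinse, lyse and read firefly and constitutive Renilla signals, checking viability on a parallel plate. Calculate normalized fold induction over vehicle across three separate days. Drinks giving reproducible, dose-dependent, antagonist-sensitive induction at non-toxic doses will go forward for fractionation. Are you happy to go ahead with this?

An agonist in these drinks has to survive preparation, reach the receptor and produce light that reflects transcription. Neutralization could precipitate some constituents, and filtration will remove anything bound to sediment or the membrane. However, the drinks are already aqueous, and their soluble fraction is a reasonable target for a first screen. Serum will bind some hydrophobic compounds, but at 10% this is more likely to shift a dose curve than erase a strong response. Glycosides that need gut bacteria for activation could be missed, which limits the meaning of a negative result without undermining a search for direct agonists.

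False positives would be more costly, because they would trigger fractionation. Liquorice constituents can inhibit cortisol inactivation and so mimic an agonist, but charcoal stripping leaves little cortisol to protect. Plant flavonoids can inhibit or stabilize firefly luciferase, and pigments can absorb its light. Rinsing removes most pigment, while a direct effect on the enzyme should persist with mifepristone and fail the antagonist criterion. A falling Renilla signal could inflate the ratio, but this would show in the separate readings, and the viability plate covers overt toxicity.

Mifepristone can itself act as a weak partial agonist, which the vehicle wells containing it will reveal. Dexamethasone with and without antagonist will confirm that both induction and blockade work on each day. Six hours is normally enough for luciferase to accumulate while limiting secondary effects, and the GAL4 fusion reduces interference from other transcription factors.

The screen can go ahead as planned. Some risk remains of missing poorly soluble or metabolically activated compounds, but it is quite likely that drinks meeting all the stated criteria contain receptor-dependent activity worth fractionating.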